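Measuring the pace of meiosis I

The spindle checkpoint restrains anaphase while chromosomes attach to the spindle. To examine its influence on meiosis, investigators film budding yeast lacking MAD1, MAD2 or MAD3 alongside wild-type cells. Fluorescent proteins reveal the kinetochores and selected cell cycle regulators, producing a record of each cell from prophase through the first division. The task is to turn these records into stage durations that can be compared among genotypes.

The customary sign of anaphase I is nucleolar Cdc14 release, but in mad1Δ and mad2Δ it often occurs before kinetochores split at metaphase entry, placing anaphase too early. Wild type and mad3Δ retain the expected order.

For every genotype, take anaphase onset as the first frame of rapid, sustained loss of bulk Rec8-GFP. Measure metaphase from kinetochore splitting to that frame. Separately, measure from kinetochore reclustering, which marks prophase exit, to splitting. Loss of Mad1 or Mad2 prolongs this earlier stage while abbreviating metaphase, so an overall duration obscures both changes.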